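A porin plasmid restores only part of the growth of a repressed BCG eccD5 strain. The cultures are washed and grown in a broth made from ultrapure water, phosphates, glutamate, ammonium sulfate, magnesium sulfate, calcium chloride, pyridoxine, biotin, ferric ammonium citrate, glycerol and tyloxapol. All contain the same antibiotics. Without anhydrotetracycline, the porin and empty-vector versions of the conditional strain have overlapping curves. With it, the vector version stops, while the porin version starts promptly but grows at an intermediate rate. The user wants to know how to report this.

Intermediate curves arise when a porin replaces only part of what ESX-5 provides, or when the medium inhibits the rescued cells. The second explanation matters in standard 7H9, where zinc or copper alone can slow a porin-bearing knockdown, even without repression. This broth has neither metal added, and its iron is not expected to inhibit. The overlapping unrepressed curves agree with that. Keep the medium and read the result as partial rescue.

Plot the natural logarithm of OD600 against time, and take the slope of the exponential region for each independent culture. Report the repressed porin strain's rate beside those of the unrepressed controls and the repressed vector strain, all from this same broth.

Complete the routine checks before writing up. An immunoblot should show that EccD5 remains depleted, cultures lacking glycerol should not grow, and the strains should retain the lipid PDIM, whose loss raises permeability independently. If these hold, state that this construct partly restores growth on glycerol. The curves alone do not explain the remaining deficit.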